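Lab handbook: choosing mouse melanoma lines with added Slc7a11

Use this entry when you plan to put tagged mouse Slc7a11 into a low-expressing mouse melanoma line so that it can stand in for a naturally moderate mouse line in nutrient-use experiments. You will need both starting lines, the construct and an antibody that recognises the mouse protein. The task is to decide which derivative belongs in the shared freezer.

1. Define the target as the reference line's cystine uptake relative to the parent. In human cancer cells, a low expresser given C-terminally tagged SLC7A11 can need more protein than a naturally moderate line for similar uptake, although bands broadly track uptake across unmodified lines. Whether mouse cells share this gap isn't established, and matching uptake works either way.

2. Keep several expression levels, including one that blots more strongly than the reference. Discarding it early could lose your best match.

3. Assay [14C]cystine uptake side by side in unstressed cells, since peroxide stress can raise it. Include erastin controls to confirm specificity.

4. Divide uptake per microgram of lysate protein by the loading-normalised transporter signal from one unsaturated blot. If this ratio is reproducibly lower in the derivatives than in the reference, equal bands would undershoot in your cells.

5. Bank the derivative whose uptake matches the reference, even if it carries more protein. Write its fold uptake on the vial so that the next user chooses by activity too.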